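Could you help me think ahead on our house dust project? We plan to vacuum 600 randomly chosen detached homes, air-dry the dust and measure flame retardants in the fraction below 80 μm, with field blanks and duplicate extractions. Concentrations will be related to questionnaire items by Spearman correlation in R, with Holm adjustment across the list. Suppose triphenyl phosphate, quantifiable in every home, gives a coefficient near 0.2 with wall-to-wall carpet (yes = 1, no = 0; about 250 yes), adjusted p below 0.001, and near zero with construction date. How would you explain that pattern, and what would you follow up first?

Rank correlation was developed for measurements that can be ordered with few ties, whereas the carpet variable has only two values. That could matter if the p-value relied on untied ranks. However, R assigns midranks and uses a large-sample approximation here, and Spearman correlation with a binary variable is essentially the Mann–Whitney test in another form. With about 250 and 350 homes, the approximation is excellent. A coefficient of 0.2 corresponds to a z of roughly 4.9 and an unadjusted p near one in a million, so a two-group test would agree. Triphenyl phosphate is also quantifiable everywhere, so there is no block of tied non-detects.

A more physical concern is that comparing concentrations per gram assumes broadly comparable dust. Carpets retain older particles and can absorb semivolatile compounds, while hard floors yield more recent deposits. Sieving below 80 μm removes much of the fibre and grit but does not equalise dust age. This could contribute to a modest association, although it would be another way for carpet to influence dust concentrations and would leave the association intact.

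The pattern is best read as a real, modest elevation in carpeted homes: a randomly chosen carpeted home would exceed an uncarpeted one roughly 62% of the time. A plausible source is the carpet system, especially underlay made from recycled polyurethane foam, which can contain flame-retardant mixtures that include triphenyl phosphate. The absence of a trend with construction date fits, because flooring and furnishings are replaced independently of the building. The first follow-up should be to analyse underlay and carpet separately in a subset of high- and low-concentration homes, recording installation date and padding type. Underlay concentrations that track those in dust would support a source, while uniformly low ones would point towards retention of material from furniture or electronics.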